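How much activity survives a change meant to remove it?

Electrophysiologists recording small cation currents in neutrophils try to eliminate an interfering anion current by replacing chloride with bulky gluconate. Yet gluconate passes through the channel about a sixth as readily as chloride. Beside a small current, that remainder matters, and outward readings come out high.

Molecular biologists try to darken a fluorescent reporter by changing one supposedly essential base at a splice site. With ideal flanking sequence, many cells still glow, probably because the flanks sustain some splicing and each cell holds many plasmids.

In both cases, a handicap is mistaken for removal, under conditions that make the remainder conspicuous.

**Exercise**

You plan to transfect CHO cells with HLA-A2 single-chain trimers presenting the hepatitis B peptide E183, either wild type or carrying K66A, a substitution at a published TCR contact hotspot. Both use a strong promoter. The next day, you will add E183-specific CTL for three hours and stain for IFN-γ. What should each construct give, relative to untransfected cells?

**Solution**

The design asks a single substitution to erase recognition, although a weakened interaction can still drive a sensitive detector. K66A corresponds to the gluconate or the altered base. Strong expression supplies many copies, and T cells need very few good ligands. Expect both constructs to exceed background, probably because the mutant is only partly impaired. Anyone taking it as zero would misread specific activation as nonspecific.

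The analogies cannot identify a better residue, which has to be found empirically. K66A and several other helix substitutions leave E183 recognition, whereas V152E abolishes it and also silences an unrelated Gag-specific TCR. K66A can additionally lower surface expression with another peptide, even a tethered one. Build V152E into the E183 trimer, require CD107a, IFN-γ and TNF to match untransfected cells, and confirm this in stable, high-expressing clones matched to wild type.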